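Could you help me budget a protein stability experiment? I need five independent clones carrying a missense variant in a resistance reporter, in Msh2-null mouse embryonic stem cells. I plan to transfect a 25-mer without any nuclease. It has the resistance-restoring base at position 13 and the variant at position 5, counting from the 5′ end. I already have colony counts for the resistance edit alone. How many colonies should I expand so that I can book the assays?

A resistant colony may have taken up as few as eight nucleotides of your oligo, so colony counts do not measure delivery of the variant. An endonuclease apparently clips off the 5′ arm after annealing. With an ordinary backbone, expect only about one colony in ten to be useful.

Fix that before budgeting. Order phosphorothioates at linkages 5–6, 6–7 and 7–8 only, with ordinary DNA at position 5 and a locked nucleic acid at 13. This shields the bonds whose cleavage would detach the variant, and most colonies should then keep it. Protecting the terminus misses those bonds, and a block further inward leaves some exposed.

Next, estimate the double-edit fraction p by sequencing a pilot alongside the unprotected oligo, since these expectations rest on a single locus. Recount colonies too, because the extra mismatch lowers yield.

Choose the smallest n for which P(X ≥ 5) ≥ 0.95, where X follows Binomial(n, p). That means 7 colonies at p = 0.9, 10 at 0.7, and roughly 90 at 0.1. Provisionally budget for ten plus spares, and assay only sequence-confirmed clones.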